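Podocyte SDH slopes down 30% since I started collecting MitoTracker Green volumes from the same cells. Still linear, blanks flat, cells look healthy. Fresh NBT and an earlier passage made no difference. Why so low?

My best bet is the MitoTracker Green itself. Routine loading can lower SDH activity despite thorough washing and an artificial electron carrier, possibly by binding mitochondrial thiols. Confirm this in your podocytes, since photodamage from the z-stack can also reduce activity while cells look healthy and slopes stay linear.

Run four sister dishes with identical SDH optics: unstained and assayed immediately, unstained with a DMSO mock loading and imaging wait, stained with the wait, and stained with stacks. In the last, also measure cells well outside the scanned field.

- If stained but unscanned cells are below the mock, it's the dye. Switch to matrix-targeted GFP, such as CellLight Mitochondria-GFP, or try 50 nM dye for 15 to 20 minutes, which may still inhibit. Check either against unlabelled cells. GFP can give larger volumes, so don't pool labels.
- If only scanned cells are low, it's the light generating reactive oxygen. Cut laser power, drop averaging, use fewer slices and focus with transmitted light.
- If the mock alone does it, suspect solvent, cooling or time in imaging buffer. Keep DMSO at or below 0.1%, prewarm the reagents and check the temperature in the dish, since about 5°C could explain your drop.
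- If all four are low, check whether the objective, wavelength, detector offset or cell outlines changed when you added volumes. Restore the old settings and reanalyse an old dataset, because including more thin podocyte periphery dilutes the mean slope.

If GFP is impractical or these changes don't restore the rate, measure volume with dye and SDH without it on sister dishes. Treat your existing stained rates as probable underestimates, but avoid applying a blanket 30% correction, as the loss may differ between treatments.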